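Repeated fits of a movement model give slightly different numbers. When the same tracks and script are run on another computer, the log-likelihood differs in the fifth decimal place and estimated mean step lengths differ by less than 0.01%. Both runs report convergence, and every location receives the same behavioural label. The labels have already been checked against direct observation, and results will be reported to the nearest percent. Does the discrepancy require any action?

No, it needs no action. Differences of this size are expected because the optimiser stops once it is within a tolerance of the maximum, and different processors, numerical libraries or software versions take slightly different routes there. Random starting values, if the script uses them, have the same effect.

Agreement this close indicates that both runs found the same solution. Competing optima would normally show up as a clearly different log-likelihood, shifted parameter estimates or changed labels. Here the labels are identical and already validated, and the variation in step length is far below your reporting precision.

Use either fit and carry on with the analysis. Saving that fitted object with the script and package versions will let you produce all the tables and figures from the same numbers.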